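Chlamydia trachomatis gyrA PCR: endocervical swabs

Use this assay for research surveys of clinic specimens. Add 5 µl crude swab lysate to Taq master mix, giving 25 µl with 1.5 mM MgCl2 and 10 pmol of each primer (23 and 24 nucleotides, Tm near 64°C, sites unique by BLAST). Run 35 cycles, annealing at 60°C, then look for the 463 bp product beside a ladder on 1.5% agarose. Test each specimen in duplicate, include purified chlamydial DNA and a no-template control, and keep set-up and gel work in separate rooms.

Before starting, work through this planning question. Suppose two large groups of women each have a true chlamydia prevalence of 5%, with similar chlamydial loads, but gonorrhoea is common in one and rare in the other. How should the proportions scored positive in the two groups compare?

The proportion scored positive depends on how many true infections the assay detects and how many uninfected specimens give a band. With the same prevalence, similar loads and the same procedure, the two groups should yield similar proportions of true positives. The question is therefore whether gonorrhoea adds false ones.

This is reasonable to ask, because Neisseria gonorrhoeae also has a gyrA gene, as do the other bacteria on a swab. For it to be scored as chlamydia, however, both primers would have to bind gonococcal DNA, facing each other, with their 3′ ends paired well enough to extend. The resulting product would also have to run close to 463 bp.

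Those conditions are unlikely to be met here. Chlamydia and Neisseria are very distantly related, and their gyrA genes differ considerably in nucleotide sequence even where the protein is conserved. The primers are 23 and 24 nucleotides long, and their sites are unique by BLAST. Annealing only about 4°C below their Tm, in 1.5 mM MgCl2, leaves little tolerance for multiple mismatches. An occasional misprimed product would usually be the wrong size and would not be scored. The same reasoning applies to human DNA and the normal genital flora, which both groups carry anyway.

Gonorrhoea should therefore add no appreciable number of positives. Among 1,000 women in either group, about 50 will have chlamydia, and the assay should detect most of them. It may miss a few with very low loads, but those are equally common in the two groups.

**The proportions scored positive should be about the same, at or a little below 5% in each group, apart from sampling variation.**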